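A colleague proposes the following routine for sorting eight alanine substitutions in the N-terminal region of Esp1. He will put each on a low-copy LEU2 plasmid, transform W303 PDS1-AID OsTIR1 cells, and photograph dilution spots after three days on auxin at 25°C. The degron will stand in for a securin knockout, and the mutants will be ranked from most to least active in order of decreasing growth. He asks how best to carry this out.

The ranking needs changing, as it is likely to come out upside down. Securin-depleted W303 cells at 25°C are sick from excess separase activity. They also cannot stand in for a knockout, since esp1-3A partly rescues the degron strain yet harms pds1Δ cells.

Add two transformations, one with wild-type ESP1 on the same centromeric backbone and one with the empty backbone. Grow everything without leucine, then spot ten-fold dilutions on plates containing either 500 µM indole-3-acetic acid or no auxin. A known mild esp1 hypomorph, if the lab has one, will check what lower activity looks like.

Read the two added strains first. Should they match, leave the mutants unranked. Should extra ESP1 help, suspect too little separase and do not use the scoring below. The expected outcome is that extra ESP1 hurts on auxin alone. In that case, compare each mutant with the wild-type plasmid, and list the better growers as probably less active and the poorer growers as probably more active.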